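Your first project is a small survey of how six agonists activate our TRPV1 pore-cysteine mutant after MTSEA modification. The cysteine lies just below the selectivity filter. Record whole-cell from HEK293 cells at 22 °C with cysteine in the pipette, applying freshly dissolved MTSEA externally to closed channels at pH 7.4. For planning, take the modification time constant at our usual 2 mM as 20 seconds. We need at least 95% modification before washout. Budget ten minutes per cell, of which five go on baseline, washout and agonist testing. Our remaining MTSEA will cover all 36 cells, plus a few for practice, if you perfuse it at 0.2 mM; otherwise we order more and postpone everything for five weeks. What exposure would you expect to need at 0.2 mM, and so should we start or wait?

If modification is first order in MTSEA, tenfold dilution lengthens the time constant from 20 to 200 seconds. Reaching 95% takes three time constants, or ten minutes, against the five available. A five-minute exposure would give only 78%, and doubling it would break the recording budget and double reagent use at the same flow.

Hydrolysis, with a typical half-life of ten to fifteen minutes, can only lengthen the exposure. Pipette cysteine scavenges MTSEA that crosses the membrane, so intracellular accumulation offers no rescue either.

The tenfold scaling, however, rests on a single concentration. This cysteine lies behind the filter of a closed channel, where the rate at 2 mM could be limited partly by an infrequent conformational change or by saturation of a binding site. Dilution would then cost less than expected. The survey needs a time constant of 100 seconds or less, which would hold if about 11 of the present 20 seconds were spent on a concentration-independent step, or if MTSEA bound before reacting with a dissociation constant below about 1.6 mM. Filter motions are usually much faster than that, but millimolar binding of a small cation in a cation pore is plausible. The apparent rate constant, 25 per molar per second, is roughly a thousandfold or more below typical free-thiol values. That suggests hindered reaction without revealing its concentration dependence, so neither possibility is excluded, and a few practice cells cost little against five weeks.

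Calculation can go no further, and the forecast has to rest on what has been measured experimentally. There, modification of closed TRPV1 channels is nearly saturated at 2 mM, and tenfold less active reagent slows it only about twofold. Slow exposure of the cysteine is the likely explanation, although it is unproven. The assumption that fails in the ten-minute estimate is proportionality.

The expected time constant is therefore roughly 40 seconds, giving 95% modification in about two minutes. The plan is to start, with a three-minute exposure to freshly dissolved 0.2 mM for margin and a total of eight minutes per cell.

Because that expectation is narrowly based, the practice cells should go first. They should receive successive 30-second applications while closed, with washout and a test response after each, followed by 2 mM to establish the fully modified endpoint. Interleaved applications without reagent will show how much of the change is rundown. A fitted time constant of 60 seconds or less confirms the three-minute exposure, and one between 60 and 100 seconds calls for up to five minutes. Postponement is warranted only if the reaction proves slower than that.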